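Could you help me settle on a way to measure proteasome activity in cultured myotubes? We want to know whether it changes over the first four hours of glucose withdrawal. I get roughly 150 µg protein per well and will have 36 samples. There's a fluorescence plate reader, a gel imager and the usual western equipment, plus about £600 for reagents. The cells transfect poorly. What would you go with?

I'd measure Suc-LLVY-AMC cleavage in native lysates on your plate reader. It reports chymotrypsin-like activity, needs no transfection and uses about 40 µg per sample. Substrate, inhibitor, ATP and AMC standard should fit your budget.

1. Try 1, 2 and 4 hours with and without glucose across six independent cultures. Change the medium on controls too, since feeding alters proteolysis.
2. Rinse with cold PBS and scrape into 100 µL of 50 mM Tris, pH 7.5, 5 mM magnesium chloride, 2 mM ATP, 1 mM DTT, 10% glycerol and 0.025% digitonin. ATP and glycerol preserve the 26S complex. Leave out protease inhibitors.
3. Keep on ice for 10 minutes, spin cold at 16,000 g for 15 minutes and measure protein by Bradford. Freeze single-use aliquots at -80°C.
4. Load 10 µg per well in a black plate, in 100 µL of detergent-free buffer with 100 µM substrate. Run duplicates with and without a 15 minute preincubation in 1 µM epoxomicin or bortezomib. Avoid MG132, which also inhibits the muscle calpains that cleave this substrate.
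5. Read every two minutes for an hour at 37°C, with excitation at 360 to 380 nm and emission at 460 nm. Subtract the inhibited slope and convert to pmol AMC per minute per mg. Keep each culture's samples on one plate, with a pooled lysate on every plate.

The main limitation is that supplying ATP can hide an effect of falling ATP inside the cells. I'd therefore blot 20 µg for K48-linked ubiquitin, using an aliquot treated with N-ethylmaleimide at harvest. Accumulating conjugates despite unchanged peptidase activity would suggest slower degradation in the cell or increased ubiquitination.

If you suspect altered assembly, run 30 µg on a native gel and overlay with the same substrate to distinguish 26S from 20S under UV. A cell-permeable probe such as Me4BodipyFL-Ahx3Leu3VS is better for labelling active proteasomes in intact cells, but could take much of your budget.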